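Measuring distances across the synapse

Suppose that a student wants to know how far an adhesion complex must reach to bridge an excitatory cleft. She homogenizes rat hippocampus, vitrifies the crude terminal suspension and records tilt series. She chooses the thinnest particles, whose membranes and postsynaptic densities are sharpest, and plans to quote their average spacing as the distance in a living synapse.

Choosing thin particles favors synaptosomes, in which the postsynaptic cell has been reduced to an open membrane patch. Continued adhesion does not guarantee the original spacing. A cleft of about 31 nm in an intact synapse may approach 40 nm in such a particle while its density still looks preserved. Terminals attached to a sealed postsynaptic compartment generally remain close to the intact value.

The student should therefore image both kinds from each suspension. Before taking any distance, she inspects the whole postsynaptic outline and records it as sealed, open or uncertain. She summarizes the classes separately and checks whether the open-minus-sealed difference holds across preparations. She then compares the sealed class with intact synapses, using the same membrane landmarks. Agreement justifies using that class for the bridging distance. If neither class agrees, she reviews her buffers, tissue source and measurement settings.

These checks are necessary because the widening has little independent confirmation and may vary with protocol. Her thin particles remain valuable for studying postsynaptic organization.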